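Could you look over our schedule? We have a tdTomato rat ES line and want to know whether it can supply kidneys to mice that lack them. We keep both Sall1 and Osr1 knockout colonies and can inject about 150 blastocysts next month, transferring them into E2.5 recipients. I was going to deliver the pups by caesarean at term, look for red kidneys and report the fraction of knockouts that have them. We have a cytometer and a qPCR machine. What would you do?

Above all, collect at E13.5. Rat cells colonise mouse kidneys poorly, so rescue needs roughly 30–40% tail chimerism. Embryos carrying that much reportedly do not live beyond E14.5, probably because of heart defects. Waiting until term could lose every success, and E14.5 itself leaves no margin.

1. Use Osr1 hosts, in which rat rescue is known to be possible. They vacate both the nephron progenitors and the ureteric bud, whereas Sall1 hosts vacate only the progenitors.
2. Dissect eleven days after transfer. Record viability, host genotype and kidney number for every embryo. Non-null chimeras occasionally lack kidneys too, so never infer genotype from anatomy.
3. Dissociate each tail and measure the tdTomato-positive percentage by flow cytometry. Do not substitute lung, which does not track kidney contribution. Check that tail tracks kidney in non-null littermates, since rescued kidneys are enriched for donor cells.
4. Plot kidney number against tail percentage for each genotype. Among nulls, your threshold lies between the lowest value with kidneys and the highest without.
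5. Divide nulls with kidneys by live null chimeras, separately above and below that threshold. If none reaches about 30–40%, call a negative result inconclusive.
6. Grow some kidneys on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL to assess differentiation.
7. Confirm origin in others by species-specific RT-qPCR, because red tissue can hide unlabelled host cells. Normalise mouse transcripts to mouse Gapdh. Expect little mouse Six2 or Ret relative to non-null chimeras, but persistent mouse Foxd1 from the mixed stroma.

The threshold rests on limited evidence and the survival limit is approximate, so compare both with your own plot and viability records. Even a clear rescue will leave renal function and postnatal survival unproven.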